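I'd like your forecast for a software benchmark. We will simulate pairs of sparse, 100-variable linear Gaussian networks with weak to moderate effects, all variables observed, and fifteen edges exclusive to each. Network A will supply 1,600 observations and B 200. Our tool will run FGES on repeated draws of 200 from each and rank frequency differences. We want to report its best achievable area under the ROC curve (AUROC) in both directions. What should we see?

Hidden confounders are the usual objection to FGES, but you observe every variable, so there are none. I would concentrate on the decision to handicap the better-sampled side in both comparisons. When one sample is bigger, it picks up faint common effects that pass for differences. Cutting it down removes many of these, and also weakens its evidence for whatever is really unique to it. The smaller sample's evidence is untouched.

In your benchmark, A's fifteen edges must be discovered from 200 observations at a time when 1,600 are available. Shared edges will have reassuringly low scores, but the true A-only edges will sink toward them. For this class of network the net result is usually a lower AUROC, so your advertised ceiling would undersell the tool. The B-only figure should hold up, because thinning A affects only the frequency you deduct, and tends to reduce it.

Give the tool a separate setting for each direction. Always bootstrap B at 200, with replacement. To score A-only edges, bootstrap A at 1,600 and take A's frequency minus B's. To score B-only edges, draw 200 from A without replacement and take B's frequency minus A's. Expect the first change to help or tie against your present scheme, and the second setting to match or sometimes beat full-size bootstrapping on AUROC.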